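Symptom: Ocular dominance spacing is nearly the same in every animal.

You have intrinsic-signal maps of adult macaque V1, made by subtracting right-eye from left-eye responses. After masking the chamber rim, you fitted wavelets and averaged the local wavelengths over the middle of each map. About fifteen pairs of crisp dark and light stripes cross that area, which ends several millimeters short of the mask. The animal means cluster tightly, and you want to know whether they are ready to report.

Close agreement is suspect when a map is broad and featureless. Masking turns such a map into a plateau, the wavelet can fit its edges, and similar chambers then yield similar wavelengths. In that situation, each estimate has to be tested against a uniform map passed through the same mask.

Your maps contain about fifteen visible cycles well clear of the rim. Their periodicity is established, and the stripes supply the signal being fitted, so a uniform-map comparison would add little. Similar values are reasonable for adults of one species.

Finish the analysis as usual. Confirm the millimeters-per-pixel calibration and make sure the search range brackets the repeat distance you can see. Remember that one wavelength covers a left-eye stripe plus a right-eye stripe, so the width of a single stripe is about half the fitted value. Keep one mean per animal, and report the group mean with its confidence interval, the filter and wavelet settings, and a representative map. You can describe the result as ocular dominance spacing.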